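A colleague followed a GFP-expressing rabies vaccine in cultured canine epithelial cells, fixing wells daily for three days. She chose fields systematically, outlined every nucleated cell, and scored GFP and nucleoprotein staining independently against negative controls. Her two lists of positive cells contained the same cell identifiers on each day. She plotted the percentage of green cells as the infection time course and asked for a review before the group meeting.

The thing to establish with a curve like this is whether the reporter identifies infected cells equally well at every harvest. It can fail when nucleoprotein persists in cells that no longer fluoresce. This appears to happen in vaccinated fox tonsils after the first day, where insisting on GFP lowers the later counts and can mimic clearance. Under those conditions, nucleoprotein should decide which cells are infected.

Her lists, however, match through the final harvest. That agreement is informative because she outlined all cells before scoring either marker, giving an antigen-positive cell without GFP every chance to appear. A green count recovers 1 − f of the antigen-positive cells, where f is the fraction lacking GFP. With no such cells in her data, recounting by antibody would reproduce her graph.

The analysis can stand. She should divide green cells by all scored cells in each well, show the variation between wells, and mention the marker agreement in the legend. The plot is ready to present as a three-day infection curve for these cultures.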